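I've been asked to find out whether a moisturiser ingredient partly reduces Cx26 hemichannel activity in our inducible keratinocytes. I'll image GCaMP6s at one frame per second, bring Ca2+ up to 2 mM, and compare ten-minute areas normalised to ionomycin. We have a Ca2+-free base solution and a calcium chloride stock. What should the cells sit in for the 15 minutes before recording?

Whatever I choose will act on everything that shapes the trace, and the target is only part of that. Where cells magnify a small input into a large output, starving them to sharpen the input may cost the magnification.

The bare base solution is tempting because it would open the channels most. However, their influx probably accounts directly for just the initial spike. The area comes mainly from a delayed wave, possibly driven by internal stores. If I lost that, a modest inhibition could disappear in the scatter, and I'd report the ingredient as having no effect.

Even 20 µM Ca2+ can be too little to sustain the wave in keratinocytes, whereas 60 µM supports it. That is one line's behaviour, with no proven mechanism, but it tells me to set the starting level by the wave's survival. I'll supplement the base to 60 µM and equilibrate at room temperature. Untreated cultures must show a spike and then a broad peak at two to three minutes. If they don't, I'll check starting and final Ca2+ before testing the ingredient.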